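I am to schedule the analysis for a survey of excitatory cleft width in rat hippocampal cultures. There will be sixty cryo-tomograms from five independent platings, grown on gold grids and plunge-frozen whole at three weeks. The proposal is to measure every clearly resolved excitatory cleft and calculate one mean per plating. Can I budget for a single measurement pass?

Pseudoreplication is the obvious worry, but one mean per independent plating deals with it. My other thought is that I'm accepting junctions on appearance, and a contact that has been torn free can look sound at an altered spacing.

That matters after homogenization. Synaptosomes left with an open postsynaptic patch can show roughly 40 nm clefts instead of 31 nm despite a preserved density, perhaps through changes in adhesion. Sealed terminals remain near 32 nm, so in that material I'd measure them separately as an internal control.

But the problem requires isolation to break the postsynaptic cell, and these neurons will be frozen where they grew. With no isolated fragments to inflate the means, I am already measuring the intact reference. I'll book one pass, use consistent membrane landmarks, and report the five means and their spread.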